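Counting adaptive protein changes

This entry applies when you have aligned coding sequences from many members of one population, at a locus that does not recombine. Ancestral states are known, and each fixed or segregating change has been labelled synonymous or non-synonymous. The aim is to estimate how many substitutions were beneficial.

Keep high-frequency polymorphisms whenever hitchhiking dominates. They reveal harmful mutations being swept to fixation, which a 15–75% window miscounts as adaptive.

1. Calculate R = non-synonymous polymorphisms/(synonymous polymorphisms + 1) below 15% derived frequency and at 15–75%. A clearly larger first value signals weakly deleterious variation.
2. Calculate adaptation as non-synonymous divergence − synonymous divergence × R, using 15–75%. A positive result supports sweeps.
3. If both hold, recalculate with all unfixed variants from 15% upward to reduce overestimation.
4. Report both windows, because clonal interference favours the narrower one and background selection can depress both.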